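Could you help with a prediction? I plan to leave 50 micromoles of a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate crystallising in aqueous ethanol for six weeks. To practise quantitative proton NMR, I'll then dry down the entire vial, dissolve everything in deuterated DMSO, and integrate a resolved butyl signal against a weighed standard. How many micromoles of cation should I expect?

Uneven sharing between crystals and liquor would be most people's concern, but you are collecting both.

What catches my eye is the long standing time, which lets starting compounds give way to products. Some vaccine proteins, for instance, lose antibody recognition over days in warm adjuvant, for unexplained reasons. In a salt like yours, CF₃ can turn into COOH during weeks in wet ethanol. That is why anyone solving its structure should look for a planar carboxyl group and take a mass spectrum of the liquor before modelling disorder.

To bias your answer, however, the reaction would have to consume or remove what you are counting. It alters the anion and releases acid, which might change how much cation enters the crystals, but it leaves the vial's total tetrabutylammonium untouched. Expect about 50 micromoles, and run the integration as planned, with your normal relaxation delay.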